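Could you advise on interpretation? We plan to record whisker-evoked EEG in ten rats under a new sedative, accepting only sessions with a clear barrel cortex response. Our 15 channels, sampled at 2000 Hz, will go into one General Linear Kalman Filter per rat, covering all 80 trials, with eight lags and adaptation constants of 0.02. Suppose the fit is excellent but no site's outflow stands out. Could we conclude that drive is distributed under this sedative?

Most readers would ask whether sedation had simply abolished the response, but your acceptance rule covers that. My concern is that you would be inferring an absence from a model with many adjustable terms and very quick updating. Such models absorb noise into their parameters. The resulting scatter obscures real contrasts, even as the flexibility keeps the residuals small.

In your design, the high sampling rate calls for many lags, and fitting the trials together makes the updating quick. Spurious links then spread outflow among the electrodes, so a network with one strong source can look leaderless. You could be crediting the sedative with something the analysis did.

That conclusion therefore would not follow. At 2000 Hz with constants near 0.02, a joint fit can miss a real driver, and excellent fit does not reveal the failure. Run the filter through each trial individually, keeping eight lags and both constants at 0.02–0.05, then average the squared partial directed coherence. This recovers drivers that joint fitting loses, although the peaks arrive later.

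Next, take barrel cortex's peak summed outflow minus the runner-up's, and bootstrap that difference across rats. Do the same under your standard anaesthetic, where the 95% interval should lie above zero. Entertain distributed drive only if that control works and the margin is reliably smaller under the sedative, across nearby orders and constants.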